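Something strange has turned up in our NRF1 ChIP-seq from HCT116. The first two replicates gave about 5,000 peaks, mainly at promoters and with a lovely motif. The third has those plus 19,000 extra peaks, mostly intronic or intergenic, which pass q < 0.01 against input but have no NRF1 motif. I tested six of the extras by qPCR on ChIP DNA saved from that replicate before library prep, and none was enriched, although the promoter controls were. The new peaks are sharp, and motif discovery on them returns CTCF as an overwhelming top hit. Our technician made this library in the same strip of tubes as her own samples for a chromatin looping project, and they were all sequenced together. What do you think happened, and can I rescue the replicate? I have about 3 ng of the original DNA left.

Your library was almost certainly contaminated with a CTCF or cohesin ChIP from the looping project. The negative qPCR puts this after the IP, most likely through carryover in the strip, or otherwise index misassignment.

Ask what she immunoprecipitated, compare her peaks with your extras, and check the sample sheet for shared indexes. Then run your six qPCRs on the unpooled library. Enrichment means contamination during prep, while none points to pooling or sequencing.

You can rescue it, as 3 ng is plenty for a low-input kit such as NEBNext Ultra II. Prepare half separately, with fresh reagents, unique dual indexes and about 10 to 12 cycles. Discard the current data, because subtracting CTCF peaks leaves contaminating reads at promoters. If the remake fails, proceed with your two clean replicates.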